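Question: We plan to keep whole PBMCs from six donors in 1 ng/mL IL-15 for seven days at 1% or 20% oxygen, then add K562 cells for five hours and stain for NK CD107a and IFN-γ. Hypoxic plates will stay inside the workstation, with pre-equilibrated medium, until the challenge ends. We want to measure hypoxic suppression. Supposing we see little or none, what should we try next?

Best answer: Most people would blame reoxygenation, but your cells never meet room air before the challenge is over.

I would question judging a week-long process from its last day. Living systems keep changing, so an early difference can be gone before anyone looks. Small fibrin clots injected into a rat's brain circulation really do block vessels, yet they can be cleared within a day, leaving a late observer nothing to count.

Your disappearing quantity is the gap between the arms. By day 7, degranulation is about equal and IFN-γ is higher in hypoxia, probably because the normoxic cells divide and lose cytokine output while hypoxic cells barely divide. You could wrongly conclude that low oxygen is harmless.

So try a shorter culture. Both responses are suppressed on day 3, provided you keep whole PBMCs, since enriched NK cells show little difference against K562. Pilot days 3 and 7 in a few donors, adding a division-tracking dye before seeding. Subtract unstimulated values and report each arm alongside the hypoxia/normoxia ratio, so that a falling control is visible. Use the day 7 cells to measure target death, which stays impaired even when CD107a looks normal.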